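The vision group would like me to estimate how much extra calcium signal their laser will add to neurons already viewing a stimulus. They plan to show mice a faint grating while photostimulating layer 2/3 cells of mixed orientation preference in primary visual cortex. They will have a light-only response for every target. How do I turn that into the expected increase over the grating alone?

My first impulse is to trim every light response by the same amount, but barrel cortex gives me a reason to hold off. In layer 2/3 there, during bilateral whisker deflection, light adds its full solo response to contralateral-preferring targets on average. It adds about 0.1 ΔF/F less than that to untuned and ipsilateral-preferring targets. A flat trim would shortchange the cells best driven by the stimulus. Carrying this over to vision is a guess, so I'll borrow the grouping and measure the amounts.

I'll ask for a few sessions mixing light (P), grating (S), both (C) and blanks at random, at the planned power and a weaker one. Separate tuning trials will divide activated targets into those this grating drives well and the rest. Each group gets its own D = P + S − C, and the increase they want is C − S, or P − D. I'll track untargeted responsive cells too, since their barrel cortex counterparts lose about a fifth of their sensory response.

If D sits near zero for well-driven targets and above zero elsewhere, I'll quote the full P for the former and P − D for the latter.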